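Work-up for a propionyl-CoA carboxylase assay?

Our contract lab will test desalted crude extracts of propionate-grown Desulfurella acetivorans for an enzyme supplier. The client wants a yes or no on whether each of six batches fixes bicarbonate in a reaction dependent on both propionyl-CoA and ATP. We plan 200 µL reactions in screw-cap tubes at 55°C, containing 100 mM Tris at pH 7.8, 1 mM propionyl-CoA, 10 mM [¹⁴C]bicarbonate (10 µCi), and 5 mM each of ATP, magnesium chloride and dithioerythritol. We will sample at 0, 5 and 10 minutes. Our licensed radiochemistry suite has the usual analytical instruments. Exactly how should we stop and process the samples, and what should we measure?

We need to separate a little fixed carbon from a large excess of labelled bicarbonate. Acid does that by stopping the enzyme and releasing unused substrate as CO₂, while the label in methylmalonyl-CoA stays behind. Thioester hydrolysis at 55°C would not lose it, nor would conversion to succinyl-CoA, because methylmalonate and succinate are also nonvolatile. Chromatography would distinguish these products, but the client's question doesn't require their identities.

We should think about other fixation routes in a crude extract of this anaerobe. Desalting removes most substrates for pyruvate or phosphoenolpyruvate carboxylation. Reductive carboxylation of propionyl-CoA needs a low-potential electron donor, and dithioerythritol is too weak to drive it appreciably. Any remaining background should show up when we omit propionyl-CoA or ATP, which we must do anyway to establish dependence on both.

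Sensitivity looks ample. Each reaction holds 2 µmol of bicarbonate and 10 µCi, giving about 11,100 dpm per nmol. A 50 µL sample starts with 50 nmol of propionyl-CoA, so even 1% conversion gives roughly 5,500 dpm. It also holds 5.5 million dpm overall, so degassing must be thorough, and our zero-time samples will reveal any residue. Warming lowers the pH of Tris, and opening tubes loses some CO₂, but these should affect matched reactions alike without changing a yes or no.

We'll stop each 50 µL sample in 50 µL of cold 10% trichloroacetic acid in the radiochemical hood, centrifuge, and shake the supernatant overnight in open vials with CO₂ trapping. Then we'll measure acid-stable ¹⁴C by liquid scintillation counting. A batch is positive if counts rise with time clearly above both its minus-propionyl-CoA and minus-ATP reactions. We can be confident this answers the client's question.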